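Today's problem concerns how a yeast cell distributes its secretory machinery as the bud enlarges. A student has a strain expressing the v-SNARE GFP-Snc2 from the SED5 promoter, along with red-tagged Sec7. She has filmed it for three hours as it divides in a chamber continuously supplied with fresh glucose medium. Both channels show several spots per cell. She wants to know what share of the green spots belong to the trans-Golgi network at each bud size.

Can she trust Sec7 to identify that compartment? Remember that it is a peripheral protein. During acetate starvation, Golgi PI4P falls and some peripheral proteins let go, so you would want a membrane-spanning marker such as Drs2 or Tlg2. But her cells are fed throughout, and Sec7 is a standard marker in dividing yeast. She can use the movies she has. She should align the channels, detect spots in each, and divide the number of Sec7-positive green spots by all green spots, grouping the cells by bud size.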